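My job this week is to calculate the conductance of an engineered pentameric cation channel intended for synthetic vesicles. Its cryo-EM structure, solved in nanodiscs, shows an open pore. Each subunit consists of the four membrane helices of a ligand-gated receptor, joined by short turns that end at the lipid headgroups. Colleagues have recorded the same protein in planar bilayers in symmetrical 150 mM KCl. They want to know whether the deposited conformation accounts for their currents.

An open pore in a cryo-EM structure can sit beneath an extracellular domain whose entrances are too tight. In a complete receptor, fixing that geometry can starve the pore and create false rectification. That is when I would spend about a microsecond per replicate on free relaxation before applying restraints.

This protein ends at the headgroups, however. It has no extracellular domain, so there is no outer vestibule with side entrances to constrict, and both mouths face bulk solution. The recordings used the same construct, so I am not omitting any domain that contributed resistance in the experiment. Ordinary restraints to the deposited coordinates suit the question.

1. I'll embed the structure in lipids matching the bilayer experiments, add 150 mM KCl and leave ample water on both sides.
2. I'll hold the backbone to the deposited model at 5 kcal/mol/Å² while lipids, water and side chains equilibrate for a few tens of nanoseconds. Before continuing, I'll confirm that the box dimensions are steady and the pore is wet.
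3. With those restraints still on, I'll apply 0, ±100 and ±250 mV. The field is E = V/Lz, with Lz the height of the box.
4. Each voltage gets at least three independent 150 ns runs, extended if too few ions cross. The zero-voltage runs should carry no net current beyond noise.
5. I'll calculate I = Q/t from the net charge carried by both ion species, then fit the positive and negative branches separately. Variation among replicates will give the uncertainty.
6. I'll compare both conductances and their ratio with the bilayer values.

Reasonable agreement would support this conformation as the conducting state. If the numbers disagree, I'll examine sampling, protonation, the force field and the pore conformation itself. I can start building the restrained system today.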